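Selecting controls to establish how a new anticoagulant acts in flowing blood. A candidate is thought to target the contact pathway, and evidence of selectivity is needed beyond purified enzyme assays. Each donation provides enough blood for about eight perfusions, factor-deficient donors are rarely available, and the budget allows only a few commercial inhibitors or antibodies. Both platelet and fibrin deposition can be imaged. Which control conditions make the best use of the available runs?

Run four conditions on each of two surfaces, one contact-driven (collagen with kaolin) and one tissue factor-driven (collagen with enough tissue factor that the reference blocker has little effect).

- Vehicle defines each donor's baseline.
- The candidate, at a concentration that clearly prolongs the aPTT, should match the reference blocker's pattern across both surfaces.
- A reference blocker, such as corn trypsin inhibitor at about 50 µg/mL or an anti-FXIa antibody, shows the pattern expected from contact pathway inhibition.
- Candidate plus saturating reference blocker tests for additional effects, which would suggest another target.

Use citrated blood recalcified at entry, without corn trypsin inhibitor in the collection tubes. Perfuse at about 100 to 300 s⁻¹, rotate the run order and aim for five or six donors.

Fibrin loss on the tissue factor surface suggests activity against the extrinsic or common pathway only if it exceeds that with a saturating blocker of the proposed target. At least in short runs at arterial shear, fibrin on immobilised tissue factor can remain partly FXIIa-dependent, so a selective inhibitor may reduce it too. This varies between setups, so check it at your own shear and coating. Reduced platelet deposition before fibrin appears suggests an antiplatelet effect, whereas later reductions may simply reflect less thrombin. The combination is informative only where measurable signal remains.

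Use one pilot donation to measure the reference blocker's effect on each surface and confirm that hirudin suppresses fibrin on both. In later donors, replace the combination runs with a tenfold higher candidate dose to probe the selectivity margin. Commercial FXII- and FXI-deficient plasmas in thrombin generation assays can then help locate the target without deficient donors.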